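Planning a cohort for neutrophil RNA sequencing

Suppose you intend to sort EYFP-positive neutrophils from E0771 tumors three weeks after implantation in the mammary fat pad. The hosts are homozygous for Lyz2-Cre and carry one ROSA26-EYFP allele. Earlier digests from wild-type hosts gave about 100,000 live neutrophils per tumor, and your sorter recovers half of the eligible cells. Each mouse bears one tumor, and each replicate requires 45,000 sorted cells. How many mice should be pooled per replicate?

The answer depends heavily on how many neutrophils express the reporter inside the tumor. Healthy blood or spleen suggests 60–80%, but labeling varies with location and can be far lower in tumors, even with two Cre copies. Provisionally allow 0.2 for tumor neutrophils and 0.5 for tumor monocytes, macrophages and CD11b+ dendritic cells.

Yield per mouse = live target cells × labeled fraction × sort recovery.

Here, 100,000 × 0.2 × 0.5 gives 10,000 cells. Dividing 45,000 by this yield and rounding up gives five mice. Assuming 0.7 would have led you to budget only two.

These starting values rest on one mammary model and one reporter, and results differ among laboratories, so replace them with pilot measurements at three weeks. Identify each population by surface markers, then score EYFP against a Cre-negative tumor-bearing control. Collect blood and lung too. Lung neutrophils should be better labeled, and nearly complete alveolar macrophage labeling confirms that the driver and reporter work.

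The fluorescent minority may be unrepresentative. To profile all tumor neutrophils, sort by surface markers alone.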